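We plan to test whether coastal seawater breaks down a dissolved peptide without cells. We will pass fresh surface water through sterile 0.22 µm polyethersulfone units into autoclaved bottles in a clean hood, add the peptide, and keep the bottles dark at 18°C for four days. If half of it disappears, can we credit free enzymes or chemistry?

**Best answer:** Most people would worry about laboratory contamination, but your sterile handling covers that. I would question the assumption that a cleanup leaves nothing of what it targets. Cleanups sort by some property, so their effects can linger in a selective, unmeasured way. Brain imagers meet similar logic when they delete corrupted frames: the data pass a motion check, yet results still depend on how much each person lost.

Your filter sorts by size, and any peptide eaten by cells that pass would inflate the apparent cell-free breakdown.

So you cannot conclude that yet. Fresh coastal filtrate from this membrane commonly holds 9-15% of the original prokaryotes, a small-celled and taxonomically distinct subset that can grow. Count it at the start and daily, including dim cells. Run 0.1 µm filtrate alongside and count that too, since some bacteria pass even those pores.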